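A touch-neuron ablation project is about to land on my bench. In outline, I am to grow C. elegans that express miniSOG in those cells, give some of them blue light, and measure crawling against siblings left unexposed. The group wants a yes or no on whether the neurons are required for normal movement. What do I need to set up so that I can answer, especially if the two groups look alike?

My answer depends most on whether the unexposed worms are normal. Animals with miniSOG in touch neurons can crawl poorly even in darkness, so two similar groups could both be impaired. The cause is unknown. The finding traces to one strain and is inconsistent across labs, so I will establish my own baseline first.

1. I'll raise dark carriers, transgene-free siblings, wild type and mec-4 mutants to young adulthood at 20 °C on OP50-seeded NGM. I need wild type because a background defect would affect both kinds of sibling.
2. I'll use hermaphrodites on food. Touch-insensitive mutants differ much less from wild type off food, and the males stay active, so either choice could hide what I am looking for.
3. I'll let the plates settle for 30 minutes in an isolated chamber, then record under red light for 15 minutes at 20 Hz.
4. I'll compare speeds, allowing for plate effects. The mec-4 animals should be slow. If they aren't, I'll fix the assay before judging the line.
5. With dark carriers matching both references, I'll illuminate carriers and noncarriers at 470 nm and 1.7 mW/mm² for 4 minutes. After about 18 hours in darkness, I'll track them alongside unexposed siblings. I can trust a null provided light alone leaves the noncarriers unchanged.
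6. With dark carriers slower than either reference, I'll try another line or silence the cells with ACR1, which slows crawling under green light when expressed in touch neurons. That means keeping L4 larvae on 0.1 mM all-trans retinal for 16 hours, then comparing 519 nm (0.15 μW/mm²) with 629 nm (0.11 μW/mm²), with controls lacking retinal or the driver.

I'll book the four-group baseline recording first and schedule the blue light only once the carriers pass.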